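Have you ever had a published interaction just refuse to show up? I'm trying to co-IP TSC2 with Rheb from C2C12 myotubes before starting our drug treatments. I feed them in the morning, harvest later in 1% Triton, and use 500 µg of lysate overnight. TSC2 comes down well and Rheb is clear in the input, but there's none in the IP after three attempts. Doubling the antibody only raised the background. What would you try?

This is a difficult pair to catch because TSC2 is Rheb's GAP and binds it transiently. Feeding also works against you, as Akt signaling moves TSC2 away from lysosomal Rheb.

1. Serum-starve for 3 to 4 hours, comparing with 100 nM insulin added back for 15 minutes. Confirm that starvation lowers phospho-S6K.
2. Crosslink half the dishes with 1 mM fresh DSP in PBS for 30 minutes, then quench with 20 to 50 mM Tris.
3. Lyse in 0.3% CHAPS and IP 1 to 2 mg for 2 to 3 hours with your original antibody amount. Elute with reducing buffer and use a conformation-specific secondary, since Rheb runs near the light chain.

If starved, crosslinked samples remain blank, switch to proximity ligation, with a knockdown control, for the drug study.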